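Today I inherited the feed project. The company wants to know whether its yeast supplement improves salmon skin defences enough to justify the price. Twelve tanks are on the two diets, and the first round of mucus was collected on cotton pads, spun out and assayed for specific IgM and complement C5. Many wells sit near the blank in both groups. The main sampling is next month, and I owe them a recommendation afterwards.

Before blaming the feed, I should question the cotton. It can retain both proteins, so identical handling could hide a benefit below detection. Wipes tend to spare IgM but lose C5, and gauze does the opposite, though few brands have been checked. I'll split scraped mucus from spare fish, spin equal portions through filters holding each material or nothing, and assay them together. Recovery is 100 × absorbent concentration / no-absorbent concentration. For next month, each protein gets whichever material recovers it well in both weak and strong samples.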